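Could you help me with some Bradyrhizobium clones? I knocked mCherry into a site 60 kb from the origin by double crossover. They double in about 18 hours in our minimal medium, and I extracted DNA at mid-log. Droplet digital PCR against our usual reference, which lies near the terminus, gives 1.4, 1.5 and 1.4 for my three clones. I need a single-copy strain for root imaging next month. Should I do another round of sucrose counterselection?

Hold off on counterselection, because all three may already be correct. Cells partway through replication have copied your insertion site but not your reference. An 18-hour doubling does not rule that out, since the forks may be slow as well.

First, pick a single-copy gene within 10 kb of mCherry, outside both homology arms and absent from your vector. Duplex it with mCherry on your existing extracts. Convert each channel with λ = −ln(negative droplets/total droplets), and take λ_mCherry/λ_neighbor as the copy number.

Next, grow replicate wild-type cultures to mid-log in that medium. Measure the empty insertion site against the neighbor to learn what one copy looks like, probably around 1.0–1.2.

Then run the neighbor against your usual reference in wild type and the clones. This effect is poorly documented in slow growers, so that is your direct test.

If mCherry/neighbor matches baseline while neighbor/terminus is similarly raised in every strain, the data support one copy. If mCherry/neighbor stays high, look for backbone and extra insertions. Confirm your chosen clone by PCR across the whole locus.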